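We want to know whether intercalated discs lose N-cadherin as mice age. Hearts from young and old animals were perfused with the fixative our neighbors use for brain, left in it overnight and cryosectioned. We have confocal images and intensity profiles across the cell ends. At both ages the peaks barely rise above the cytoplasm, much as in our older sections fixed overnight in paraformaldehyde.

A hasty reading would call N-cadherin scarce at both ages, although both fixatives may be hiding it. Peak height depends on protein amount multiplied by the fraction antibodies can reach. Overnight paraformaldehyde probably lowers that fraction through heavy crosslinking. Glyoxal crosslinks lightly, but brain recipes add acetic acid, which can cut cardiac N-cadherin contrast severalfold. It follows that you should keep glyoxal and omit the additives. Fix fresh hearts overnight at 4°C in 3.75 mL of 40% glyoxal plus 46.25 mL PBS, without acid or ethanol. Evidence is limited, so compare peak-to-valley ratios against 15-minute paraformaldehyde fixation.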